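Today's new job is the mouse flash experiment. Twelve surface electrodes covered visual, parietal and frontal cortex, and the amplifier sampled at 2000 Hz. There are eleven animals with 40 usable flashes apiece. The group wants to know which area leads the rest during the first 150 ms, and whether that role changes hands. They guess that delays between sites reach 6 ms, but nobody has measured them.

I need directed connectivity that changes over time, which the General Linear Kalman Filter can provide. Covering 6 ms takes 12 lags, so my biggest decision is how to handle the repeats. With that many coefficients and customary adaptation constants, one model fitted to all flashes can chase noise until false links bury the real driver. Small residuals would give me no warning.

So each flash gets its own fit, at order 12 with both constants at 0.02. From the lag coefficients I form A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), with Fs = 2000. Squared partial directed coherence from j to k is |A_kj|² / Σ_m |A_km|². Only then do I average over flashes and my frequency band, which damps the accidental links.

I will rank sites by summed outflow at each moment and warn the group that these peaks tend to trail the real events. The settings rest on limited evidence, so I will see whether the ranking survives orders 10 and 14 and constants up to 0.05.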